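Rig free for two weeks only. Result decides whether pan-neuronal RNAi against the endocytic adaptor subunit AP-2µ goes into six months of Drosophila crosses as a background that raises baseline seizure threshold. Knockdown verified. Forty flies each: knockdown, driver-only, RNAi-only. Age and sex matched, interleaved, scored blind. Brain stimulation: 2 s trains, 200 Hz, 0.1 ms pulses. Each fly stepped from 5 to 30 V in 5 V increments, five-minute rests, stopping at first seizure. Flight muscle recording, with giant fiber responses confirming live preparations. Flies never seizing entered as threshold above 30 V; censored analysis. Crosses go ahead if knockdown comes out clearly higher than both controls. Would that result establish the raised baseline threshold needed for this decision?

The two parental controls address driver and insertion effects, while matching, interleaving and blinding cover drift and scoring bias. Censoring handles flies that never seize, and forty per group should resolve a large shift despite the 5 V steps. A clear difference would therefore probably be real. Whether it reflects baseline threshold depends on what the measurement does to the fly.

Each train delivers 400 pulses, which tests for a seizure but also drives heavy vesicle turnover in the recruited neurons. AP-2 helps retrieve vesicle proteins and regenerate vesicles, so the knockdown is the group most likely to run down during a train and recover slowly afterwards. A fly tested at 25 V has already received four trains, or 1,600 pulses. It could begin with a normal threshold, become progressively harder to seize, and finish censored above 30 V. Neither control would reveal this, because both recycle vesicles normally.

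Five-minute rests may be ample for normal synapses, but nothing stated shows that they suffice after AP-2µ knockdown. Nor do giant fiber responses settle the matter. That pathway combines electrical synapses with highly reliable chemical ones, so it can still respond while the central circuits that sustain seizures are depressed. Longer rests would also leave the possibility of rundown within a single two-second train.

Protection induced by the assay is only a risk, but it follows directly from the gene's function and predicts exactly the result that would launch six months of crosses. The planned experiment would therefore not establish a raised baseline threshold.

I would spend the two weeks on the same three blinded, interleaved groups, with two changes. First, give each fly just one train, at a preassigned voltage, and compare the fractions that seize. Second, shorten the train to around 300 ms to limit rundown, using spare control flies on the first day or two to find a voltage and pulse width that make most, but not all, of them seize. Start the crosses only if previously unstimulated knockdown flies seize clearly less often than both controls.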